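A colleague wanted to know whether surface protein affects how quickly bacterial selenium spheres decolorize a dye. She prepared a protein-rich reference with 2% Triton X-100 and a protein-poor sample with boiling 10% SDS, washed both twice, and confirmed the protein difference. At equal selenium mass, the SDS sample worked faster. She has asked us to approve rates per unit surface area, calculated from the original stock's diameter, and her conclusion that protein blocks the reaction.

Neither can be approved yet, because both assume that the treatments left dispersion unchanged. Despite removing less cap, Triton can aggregate these particles more than boiling SDS does. Her reference could therefore be slow because clumping reduced its accessible surface. The stock diameter may not describe the SDS sample either. For unexplained reasons, outcomes for one strain range from no significant change to growth with each increment of cap loss.

She should prepare untreated, Triton and SDS portions from three independent batches, making untreated particles the reference. Before adding dye, she should record diameter, polydispersity and zeta potential in water in triplicate, and examine multiple electron microscopy fields. Detergent responses are inconsistent between laboratories, so only these checks can establish hers.

She also needs separate lipid, protein and carbohydrate measurements per milligram of dry, washed particles. The cap is rich in lipid and may retain SDS, so low protein does not mean a bare surface.

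If dispersion differs, she should report rates per selenium mass and state that this comparison cannot isolate protein's effect.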